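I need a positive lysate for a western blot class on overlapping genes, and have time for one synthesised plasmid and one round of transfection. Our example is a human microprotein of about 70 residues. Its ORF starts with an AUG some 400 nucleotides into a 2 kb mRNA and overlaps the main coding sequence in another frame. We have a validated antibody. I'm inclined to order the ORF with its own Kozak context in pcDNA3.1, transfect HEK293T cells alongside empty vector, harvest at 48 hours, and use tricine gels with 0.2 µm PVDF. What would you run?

With only one construct, I should ask what trimming the transcript throws away. Removing 400 upstream nucleotides eliminates competing AUGs, but it also changes the setting in which this start codon is normally recognised. The scanning model would favour the short insert, and the exception came to light only through experiment. Behind a short vector leader, ribosomes can scan past the intended start and give no band despite plentiful mRNA, while native upstream sequence can restore expression. The evidence is thin, and many small ORFs work alone, but the extra sequence is cheap.

I would order the native sequence from the transcript's 5′ end through the microprotein's stop codon in pcDNA3.1, mutating every upstream AUG and keeping its own start intact. Transfect alongside empty vector, harvest at 48 hours, and use tricine gels and 0.2 µm PVDF as proposed. Save some cells for RT-PCR, since abundant transcript with a blank lane would point to translation or turnover as the trouble.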